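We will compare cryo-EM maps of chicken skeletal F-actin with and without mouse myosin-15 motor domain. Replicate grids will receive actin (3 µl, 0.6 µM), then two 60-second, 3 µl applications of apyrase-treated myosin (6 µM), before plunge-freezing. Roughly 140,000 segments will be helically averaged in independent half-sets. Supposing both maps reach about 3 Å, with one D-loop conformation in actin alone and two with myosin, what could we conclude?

Two conformations in an averaged map could simply represent occupied and empty actin subunits, so the first question is whether myosin runs short. The grid receives 1.8 pmol of actin and 18 pmol of motor per application, a tenfold excess each time. Even after dilution in the first drop, free motor is at a few micromolar, well above the submicromolar dissociation constant expected in rigor. At a rough association rate of one per micromolar per second, binding takes about a second or less, against 120 seconds available. A clearly visible second conformation would require perhaps a quarter of the sites to be empty, which is unlikely and would show as weak motor density at the interface.

Apyrase might also change actin's nucleotide state. It clears free ATP and ADP, but nucleotide buried within filaments exchanges far too slowly for appreciable loss in two minutes. Phosphate release takes minutes after polymerization, so ordinary preassembled filaments should be predominantly ADP-actin in both samples. The nucleotide density can confirm this.

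Finally, the D-loop is often less well resolved than the filament core, and noise could resemble a second path. With 140,000 segments and both maps near 3 Å, backbone paths separated by a few ångströms should be distinguishable. Their appearance in both half-maps, with matched filtering and sharpening for bare actin, would make noise an unlikely explanation.

The supported conclusion is that rigor binding of myosin-15 changes the conformational distribution of actin's D-loop, from one predominant resolved conformation to a mixture of two. Bare actin may still sample the second below the detection limit. The averages do not establish how quickly the states interconvert, how they are arranged along a filament, or whether they affect polymerization, although focused classification could estimate their proportions.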